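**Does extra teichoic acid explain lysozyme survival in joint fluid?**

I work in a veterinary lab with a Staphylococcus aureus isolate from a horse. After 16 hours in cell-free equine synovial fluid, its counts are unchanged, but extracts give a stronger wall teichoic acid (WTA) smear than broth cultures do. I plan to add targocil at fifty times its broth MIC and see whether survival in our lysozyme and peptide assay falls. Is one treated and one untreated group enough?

**Best answer**

First establish that your treatment prevents the WTA increase. A broth MIC describes dividing cells, and yours are not dividing. In human serum, the export inhibitor targocil can leave D-alanylated WTA above broth levels even at 128 µg/ml, whereas inhibitors of the first enzyme, TarO, can prevent the rise. If that happens in your fluid, unchanged survival would wrongly appear to rule out WTA.

The explanation is unknown, and the evidence covers one strain background in serum. Treat the following doses as starting points.

1. Prepare an exponential broth control and a fluid-only control. Use one batch of fluid per experiment.
2. Set up separate fluid cultures with tarocin A1 at 64 µg/ml and tunicamycin at 128 µg/ml, present for the whole incubation. Keep targocil as a comparison. You need both TarO inhibitors because tunicamycin can also inhibit peptidoglycan synthesis.
3. Plate before and after incubation to confirm that the doses are sublethal. Steady counts do not demonstrate drug activity.
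4. Extract WTA from equal cell numbers. Quantify it by native polyacrylamide electrophoresis with alcian blue staining, and measure D-alanine enzymatically in the same extracts. This is the step that tells you whether the drugs worked.
5. For each readout, calculate (inhibitor − broth)/(fluid − broth). Zero means that the rise was prevented, and one means that it was untouched. Unless the value is near zero, adjust the dose or change the inhibitor.
6. Run your survival challenge with every group in synovial fluid, including the broth-grown cells, so that protein binding is matched.
7. Measure peptidoglycan by dry weight or fluorescent D-amino acid incorporation before crediting WTA with any effect.

If both TarO inhibitors hold WTA at baseline and lower survival without changing peptidoglycan, you have good support for your idea. If survival is unchanged, the increase is unnecessary, although the WTA already present could still matter.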